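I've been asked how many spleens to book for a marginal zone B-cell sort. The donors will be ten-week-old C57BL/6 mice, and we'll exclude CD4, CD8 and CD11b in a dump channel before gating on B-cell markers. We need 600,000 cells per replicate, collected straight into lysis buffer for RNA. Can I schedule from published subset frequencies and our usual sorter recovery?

Survival after sorting would be the usual concern, but these cells will be lysed on collection.

The dump channel makes me pause, since excluding by a marker also loses any wanted cells that share it. In rats, most marginal zone B cells carry CD4, nearly half at T-cell brightness. A CD4 dump there could halve the yield or worse while sparing follicular cells, upsetting any schedule.

That requires CD4 on the B cells, however, and our donors are mice, whose marginal zone B cells are CD4-negative. The dump can stay. I'll multiply splenocyte number by subset frequency and usual recovery, divide 600,000 by that yield, and round up to get spleens per replicate.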